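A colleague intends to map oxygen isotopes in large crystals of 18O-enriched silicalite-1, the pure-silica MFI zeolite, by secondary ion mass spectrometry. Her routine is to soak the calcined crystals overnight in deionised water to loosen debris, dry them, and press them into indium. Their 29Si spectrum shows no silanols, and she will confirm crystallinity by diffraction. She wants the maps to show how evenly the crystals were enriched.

The soak needs changing. Even without detectable silanols, MFI exchanges framework oxygen with room-temperature water, so expect some label to leave, though how much is not established. Her maps could partly record the cleaning, and diffraction and 29Si NMR would not warn her.

She should first try mounting the crystals dry. If soaking seems necessary, she should soak half of a small portion, dry both halves identically, and compare their isotope ratios, counting a drop beyond scatter as loss. Any soaked crystals should be assigned a newly measured enrichment.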